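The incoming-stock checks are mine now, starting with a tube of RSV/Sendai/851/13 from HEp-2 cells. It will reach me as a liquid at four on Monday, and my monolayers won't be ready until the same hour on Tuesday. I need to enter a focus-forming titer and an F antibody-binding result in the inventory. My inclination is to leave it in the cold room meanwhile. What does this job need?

A focus appears only after a virion fuses with a cell, which requires prefusion F to refold. That refolding is irreversible. In this isolate, cold makes F lose its prefusion shape beforehand, so the particles attach and are taken up but fail to fuse.

A day in the cold room would therefore cost me essentially the whole titer and over half of the prefusion signal. I would see nothing wrong with palivizumab alone, because total F stays the same.

At 20 °C I keep most of the infectivity. Prefusion signal still slips, though less, so my inventory binding value should come from Monday's fresh material. I'll run separate dot blots with prefusion-specific AM22 and palivizumab, then calculate AM22/(AM22 + palivizumab). Repeating that on Tuesday and dividing by Monday's value will track the hold. It won't replace titration, since noninfectious virus can still bind plenty of AM22.

I'll blot on arrival, put the tube in an incubator set to 20 °C, and inoculate as soon as Tuesday's cells are ready.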